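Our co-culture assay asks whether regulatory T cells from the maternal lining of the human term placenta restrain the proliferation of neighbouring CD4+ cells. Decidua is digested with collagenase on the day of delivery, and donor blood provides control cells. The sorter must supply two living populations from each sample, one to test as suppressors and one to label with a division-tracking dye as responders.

In decidua, low CD26 identifies Tregs better than low CD127 does.

1. Choose CD25-high CD26-low suppressors, because a CD127 cutoff sacrifices genuine Tregs. Blood controls still use CD25/CD127.
2. Choose CD25-low/intermediate responders, spaced below that gate, without filtering on PD-1. FOXP3-negative cells rich in PD-1 are likely ordinary effectors, and removing them favours resting responders.
3. Measure purity and recovery using fixed aliquots stained for FOXP3 and Helios, since labs report inconsistent outcomes.
4. Include responder-only wells, because suppression by decidual cells sorted this way remains unproven.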